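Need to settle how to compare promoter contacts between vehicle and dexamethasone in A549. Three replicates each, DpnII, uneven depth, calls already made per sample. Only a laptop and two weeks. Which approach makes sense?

I'd test counts with DESeq2, which runs easily on a laptop. Comparing call lists would mostly reflect depth.

Take the union of calls from all six samples, group the other ends into roughly 5 kb bins, and extract raw deduplicated counts from every sample, including where nothing was called. Keep cis contacts averaging at least five to ten reads. Estimate normalisation factors within distance bands rather than downsampling, include batch if replicates were paired, and use a 5% FDR.

Check the PCA first, and expect modest changes, since dexamethasone largely adjusts existing contacts. If power is poor, sum contacts between each promoter and glucocorticoid receptor peaks.

If your calls came from CHiCAGO, Chicdiff is a good alternative that models background for you, but try one chromosome first to check memory.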